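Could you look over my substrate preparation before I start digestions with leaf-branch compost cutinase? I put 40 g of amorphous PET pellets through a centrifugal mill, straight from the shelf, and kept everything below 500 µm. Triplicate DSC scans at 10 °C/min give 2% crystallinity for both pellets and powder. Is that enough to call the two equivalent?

Your pellets entered the mill unfrozen. Warm grinding can convert mobile amorphous PET into a rigid, less digestible amorphous form without adding crystallinity. Only the mobile form produces the glass transition step, so measure its height on calibrated first heatings of both materials. Divide the gap between extrapolated baselines at the midpoint, in W/g, by 0.167 K/s to obtain ΔCp. Calculate mobile = ΔCp/(0.405 J/(g·K)) and rigid = 1 − crystallinity − mobile, all as fractions. If mobile has fallen and rigid has risen beyond uncertainty, mill fresh pellets cold after freezing them in liquid nitrogen.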